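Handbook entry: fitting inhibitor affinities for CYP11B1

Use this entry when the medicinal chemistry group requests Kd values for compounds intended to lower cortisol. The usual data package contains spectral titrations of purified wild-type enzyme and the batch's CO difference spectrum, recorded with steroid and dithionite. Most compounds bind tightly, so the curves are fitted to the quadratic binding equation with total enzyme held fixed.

1. Redetermine total enzyme before fitting. Dithionite reduces CYP11B1 incompletely even with saturating steroid, so the batch spectrum misses binding sites. Fixing too few sites can make tight inhibitors look weaker.
2. Prepare two inhibitor-free aliquots near 1 µM in 1 cm cuvettes. Collect absolute spectra against matched blanks, since subtraction conceals ferric enzyme.
3. Give one aliquot 5 mM Cymal-5 without substrate, which enables full conversion. Add fresh dithionite, save a scan and introduce CO gently.
4. Require a maximal 448 nm band with no peak at 392 nm (unreduced enzyme) or 420 nm (P420). Subtract the saved scan, then calculate stock µM as (ΔA450 − ΔA490) × dilution / 0.091.
5. Saturate the other aliquot with 400 µM 11-deoxycorticosterone and calculate A393 × dilution / 0.096. This bypasses reduction, but needs pure protein and a complete high-spin shift because the coefficient is generic and inactive heme can contribute.
6. Compare the values and fit with the verified concentration, choosing step 5 if step 4 fails. Exclude Cymal-5 from titrations, as it may occupy the active site.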